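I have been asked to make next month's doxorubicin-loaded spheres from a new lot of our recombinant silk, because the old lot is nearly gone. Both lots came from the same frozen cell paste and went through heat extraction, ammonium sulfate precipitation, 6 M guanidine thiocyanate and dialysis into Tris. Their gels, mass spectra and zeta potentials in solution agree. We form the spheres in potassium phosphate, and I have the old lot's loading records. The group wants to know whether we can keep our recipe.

The usual approach is to treat stocks with matching quality checks as interchangeable, and its flaw is that those checks describe the protein before it assembles. That matters when purification routes differ. Acid-extracted silk that never meets guanidine can look less negative in solution than heat/guanidine silk, yet form more negative, porous spheres that hold substantially more doxorubicin. Different folding or residual contaminants may be responsible, though the evidence is thin.

So what histories do my lots have? They share the cell paste, the extraction, the guanidine step and the dialysis. There is no difference in route to carry through into the spheres. I can keep the recipe and plan from the old records, with no need for a structural comparison or further treatment.

First, I will adjust the new stock to our usual silk concentration, since concentration affects sphere size.

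Second, I will mix one volume of silk with ten volumes of 2 M potassium phosphate at pH 8, keeping our normal mixing and incubation conditions. I will collect the spheres by centrifugation and wash them with water.

Third, I will run the loading assay that goes with every batch. That means incubating 1 mg of spheres overnight in 1 ml of aqueous doxorubicin at 25 µg/ml, pelleting them, and reading the supernatant against a standard curve.

Fourth, I will calculate loading as (initial concentration − supernatant concentration) × volume / sphere mass. Using µg/ml, ml and mg gives micrograms of drug per milligram of spheres, which I will enter in the batch record.

I will tell the group that we are going ahead with the new lot under the existing protocol.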